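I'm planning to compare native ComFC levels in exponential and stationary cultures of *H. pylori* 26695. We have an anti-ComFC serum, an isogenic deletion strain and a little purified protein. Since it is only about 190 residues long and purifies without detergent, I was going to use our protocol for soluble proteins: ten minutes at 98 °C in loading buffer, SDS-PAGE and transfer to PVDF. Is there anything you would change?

Yes, take out the 98 °C step. Boiling makes native ComFC undetectable with at least one antibody, while unboiled extract gives a faint but specific band. Your usual protocol could therefore suggest that neither growth phase expresses it.

Chill the cells at harvest and lyse them cold with protease inhibitors. Have the gel ready before you add loading buffer, then load straight away, because you are no longer using heat to stop proteolysis.

Your serum may behave differently from the antibody for which this is known, so give four lanes of the first gel to a check. Load equal amounts of wild-type and deletion extract, each split into boiled and unboiled portions. ComFC is the band the deletion strain lacks, even if it runs away from its predicted size. Should neither portion show it, titrate your folded, purified protein into unboiled extract to learn the detection limit before interpreting the blank.

Restore the heating only if it gives an equal or stronger specific band. Otherwise, run both growth phases unboiled.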